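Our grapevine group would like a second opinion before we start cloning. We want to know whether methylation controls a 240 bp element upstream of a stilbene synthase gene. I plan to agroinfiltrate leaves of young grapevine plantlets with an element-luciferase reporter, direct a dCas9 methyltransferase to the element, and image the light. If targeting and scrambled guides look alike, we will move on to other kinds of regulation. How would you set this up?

Add targeted demethylation to the first experiment. In agroinfiltrated Nicotiana benthamiana, a reporter that gains no noticeable signal from a methyltransferase can dim markedly under dCas9-TET1cd. That contrast is known for one methylation-activated Arabidopsis element, so in grapevine, treat the starting methylation as unknown. Your comparison could be flat because the leaf already supplies enough methylation, or because the fusion adds too little.

1. Place the element upstream of a 35S minimal promoter and luciferase. Include a guide and UBQ1-driven dCas9-TET1cd in the same construct.
2. Make three versions, with a guide at the center or at either end. Keep them separate, since guide choice can decide whether you see anything.
3. Include catalytically dead TET1cd and dCas9 alone to distinguish catalysis from binding. Add a scrambled guide and a methylation-independent element such as LAP1.
4. Infiltrate these alongside your methyltransferase constructs, spray with luciferin, and image. Dimming that requires active, targeted TET1cd and spares LAP1 indicates that methylation supports the element's activity.
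5. If the result is unclear, bisulfite-sequence the reporter after scrambled-guide and targeted methyltransferase treatments, excluding Agrobacterium plasmid DNA. Low or partial methylation that fails to rise calls for another enzyme. A high baseline, or added methylation without added light, favors demethylation or budding yeast, which lacks native cytosine methylation.
6. For yeast, integrate the element upstream of AUR1-C and introduce dCas9-MQ1(Q147L) with targeting or scrambled guides. Grow at 28 °C in darkness on aureobasidin A, starting at 50 ng/mL. Require agreement in at least six of eight colonies, across two replicates and two strains. Confirm that 5-azacytidine suppresses activation while LAP1 reporter yeast still grows.

Clone the three TET1cd versions and their controls now, and infiltrate them on the same day as the methyltransferase set.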